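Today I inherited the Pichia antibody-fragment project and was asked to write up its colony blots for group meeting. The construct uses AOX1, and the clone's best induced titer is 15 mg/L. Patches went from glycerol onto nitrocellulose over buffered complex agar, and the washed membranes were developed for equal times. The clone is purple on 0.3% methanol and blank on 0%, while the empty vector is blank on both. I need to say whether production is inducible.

My only question is whether the methanol-free comparison is informative here. It can fail with very strong secretors, where even a trickle of uninduced protein may accumulate until the patch looks fully induced. At 15 mg/L, this clone is far below that class, and its blank uninduced patch confirms that nothing is masking the contrast. The empty vector also rules out host background. I will take the membranes at face value and report that methanol induces detectable secretion under these conditions. I need no further experiment for that claim.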